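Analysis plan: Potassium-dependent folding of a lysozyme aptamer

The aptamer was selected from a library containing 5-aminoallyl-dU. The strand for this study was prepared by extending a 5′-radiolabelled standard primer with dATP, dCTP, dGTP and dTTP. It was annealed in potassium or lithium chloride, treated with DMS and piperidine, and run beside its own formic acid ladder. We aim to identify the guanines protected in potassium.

When a probed strand contains aminoallyl-dU, that residue gives bands in both reactions and must be counted. This strand was made with dTTP and contains none, so the standard reading applies. We will assign ladder bands to A and G and DMS bands to G, expecting gaps at C and T. Numbering will be anchored on a distinctive purine cluster. After background subtraction and normalisation to total lane signal, protection at each guanine will be reported as 1 − (potassium intensity / lithium intensity).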